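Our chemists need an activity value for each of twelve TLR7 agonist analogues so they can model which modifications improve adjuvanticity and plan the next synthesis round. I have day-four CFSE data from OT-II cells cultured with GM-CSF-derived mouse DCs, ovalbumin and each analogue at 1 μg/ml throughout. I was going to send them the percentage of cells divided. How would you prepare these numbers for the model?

Division in such cultures is the net result of stimulation and of suppression by two agonist-induced mediators, nitric oxide and PGE2. A model fitted to your percentages could therefore steer the chemists towards analogues that barely engage TLR7.

Generate new inputs first. Run each analogue and vehicle, with and without ovalbumin, in a two-by-two layout of 40 μM L-NMMA and 10 μM indomethacin, added at seeding. Do not economise by using L-NMMA only, as continuing prostaglandin production keeps most of the arrest in place.

Within each arm, calculate the response to analogue plus ovalbumin divided by the response to ovalbumin alone. Send the ratio with both drugs as the stimulation estimate. Send the drug-free ratio, with nitrite, PGE2 and dead CD4 fraction, as the suppression profile. If the drug-free values all approach zero, use 0.1 μM cognate peptide to spread them out.

Have the chemists model these separately, since maximising rescued proliferation might favour strongly suppressive compounds that disappoint in vivo. That connection is correlative and little tested. Before further synthesis, immunise mice with a few active analogues of contrasting profiles and compare T cell expansion near day eleven.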